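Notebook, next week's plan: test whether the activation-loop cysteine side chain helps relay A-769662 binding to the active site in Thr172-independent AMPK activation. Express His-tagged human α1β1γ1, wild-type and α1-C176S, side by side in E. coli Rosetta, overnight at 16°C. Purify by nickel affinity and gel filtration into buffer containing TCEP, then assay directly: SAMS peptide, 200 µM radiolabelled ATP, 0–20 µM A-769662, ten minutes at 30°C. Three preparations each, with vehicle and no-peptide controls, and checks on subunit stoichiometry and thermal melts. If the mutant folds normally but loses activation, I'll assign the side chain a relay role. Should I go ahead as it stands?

What I will actually count is phosphate on SAMS, so I need to consider what else could flatten the drug response. Unequal Thr172 phosphorylation is unlikely, because E. coli lacks the upstream kinases. Cysteine oxidation should be held off by TCEP. Low activity could leave vehicle counts near background and make fold activation unstable, but the no-peptide controls will show that, and I can compare absolute rates across the titration.

The assumption I haven't examined is that both proteins bind the drug equally well. A-769662 sits between the kinase domain and the β1 carbohydrate-binding module, and its activation of AMPK lacking phospho-Thr172 depends strongly on phosphorylation of β1 Ser108. That is an autophosphorylation site. My bacterial protein is therefore not necessarily unphosphorylated, since each complex can modify itself during the overnight expression, to an extent set by its own basal activity.

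C176S lies in the activation loop and could plausibly reduce that activity. The mutant would then emerge with less phospho-Ser108, bind the drug weakly and respond poorly up to 20 µM, even with an intact relay. It could still have perfect subunit stoichiometry and a normal melt, and all three preparations would agree. I can't count on ten minutes with ATP to erase a difference built up overnight. This is only a risk, but it would produce exactly the result I intended to treat as proof.

I'll go ahead with the expression, but make the assignment conditional on one addition, which is measuring Ser108 phosphorylation occupancy in every preparation by mass spectrometry. A blot that merely shows a band in both would not establish that they match. If occupancy is substantial and similar, lost activation will support a role for the side chain, although impaired binding would remain an alternative to relay. If the mutant is underphosphorylated, I'll withhold the assignment until I can compare proteins matched at that site. I'm quite sure the folding checks alone cannot justify the conclusion I wrote down.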